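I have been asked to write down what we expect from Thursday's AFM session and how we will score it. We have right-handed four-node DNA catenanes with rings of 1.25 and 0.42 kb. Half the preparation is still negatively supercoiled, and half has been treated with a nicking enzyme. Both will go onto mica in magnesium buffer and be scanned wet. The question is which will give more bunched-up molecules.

I need to think about what survives landing. With Mg²⁺, small supercoiled rings lose most of their plectonemic crossings as writhe turns into twist. The interlink remains, and a right-handed one induces positive writhe in the larger ring. Once nicked, that ring can fold into a positive loop with the little ring around it, gathering the crossings together. Negative supercoiling resists this. So, although supercoiling ordinarily suggests compactness, my prediction is more bunching in the nicked half.

That depends on plectonemes really being lost in our buffer, so I'll first image unlinked plasmids, nicked and supercoiled, and count their self-crossings.

For each catenane I'll count crossing regions and the branches leaving them, then assign open, taut, bow-tie, clustered or unclassified. This has to precede any rejection of untraceable molecules, or I'll throw out the very clusters I'm counting.

The evidence covers only one geometry, close to ours, and the loop explanation is plausible but unconfirmed. Scoring both halves blind will show whether the direction holds for us.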